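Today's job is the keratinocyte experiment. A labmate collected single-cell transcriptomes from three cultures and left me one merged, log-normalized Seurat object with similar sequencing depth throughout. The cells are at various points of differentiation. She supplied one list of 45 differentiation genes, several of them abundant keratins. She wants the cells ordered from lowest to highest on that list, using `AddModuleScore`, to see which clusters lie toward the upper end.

Those keratins make me pause briefly. Very abundant genes can get ill-matched controls from Seurat's broad top expression bin, moving a signature's baseline up or down. This causes trouble when several signatures compete to name closely related cells, because the list with the most favorable baseline may take nearly all of them.

But she has given me just one list, and the comparison runs between cells. All of them will be scored together against the same control genes. Adding a constant to every cell's value leaves their order unchanged, and there is no second signature with a different baseline to compete against.

So the ordinary function suits the request. I'll call `AddModuleScore` once on the merged object with her 45 genes, sort the cells by the resulting column, and draw violin plots by cluster, split by culture to show whether the pattern repeats. The score can stay continuous, which suits gradual differentiation. In the legend, I'll describe it as relative expression of her gene set among these cells.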